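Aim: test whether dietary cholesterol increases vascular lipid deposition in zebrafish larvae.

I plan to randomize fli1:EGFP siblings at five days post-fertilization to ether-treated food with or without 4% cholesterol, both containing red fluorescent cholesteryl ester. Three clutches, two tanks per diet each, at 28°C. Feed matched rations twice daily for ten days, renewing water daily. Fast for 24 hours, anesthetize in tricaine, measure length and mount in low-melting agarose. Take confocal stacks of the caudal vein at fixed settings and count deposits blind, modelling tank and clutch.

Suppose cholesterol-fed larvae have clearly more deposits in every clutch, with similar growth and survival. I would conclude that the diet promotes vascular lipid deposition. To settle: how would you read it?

Your readout is the accumulation of a dietary tracer, so the first question is whether the groups could differ in labelling without differing in deposition. Both foods contain the fluorescent ester and both are ether-treated, which accounts for the label itself and for solvent effects on the food. Matched rations do not guarantee equal intake, but similar growth argues against a large feeding difference. Extra unlabelled cholesterol might dilute the tracer, although that would tend to hide an increase. If it instead carries more tracer into circulating lipoproteins and then the vessel wall, that is part of the effect you are testing.

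Circulating label from a recent meal could be mistaken for deposits, but the 24-hour fast should reduce it, and confocal stacks with green endothelium help distinguish fixed vascular spots from luminal signal. The caudal vein is also away from the bright gut. Pigment autofluorescence should be similar in randomized siblings, while comparable length and survival make developmental differences or selective loss unlikely explanations.

The vein does contain scavenging endothelium and lies beside macrophage-rich tissue, so some deposits may be inside cells. That would matter if you claimed arterial plaques or a particular retention mechanism, but it is compatible with vascular lipid deposition. Fouling from uneaten food is limited by daily water renewal, and a chance tank effect is unlikely to favour the same diet in all three clutches.

I would go ahead as planned and, given that result, conclude that the cholesterol-enriched diet promotes vascular lipid deposition in these larvae, as measured in the caudal vein. I am fairly confident in that reading, because the risk of a labelling or husbandry artefact producing the whole pattern appears low.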